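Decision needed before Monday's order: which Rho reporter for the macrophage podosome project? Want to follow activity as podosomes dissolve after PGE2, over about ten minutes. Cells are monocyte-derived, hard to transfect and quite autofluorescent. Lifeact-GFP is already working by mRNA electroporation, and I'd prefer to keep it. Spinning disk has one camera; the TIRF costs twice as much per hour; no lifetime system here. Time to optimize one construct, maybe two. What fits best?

I'd order the red localization sensor dTomato-2xrGBD, available from Addgene, and deliver it as mRNA alongside Lifeact-GFP. It moves to the membrane where endogenous Rho is active, needs only one camera, and avoids the worst autofluorescence. It won't distinguish RhoA from RhoB or RhoC.

Check whether you need to add a T7 promoter by PCR, then make capped, polyadenylated mRNA, ideally with modified uridine to limit macrophage activation. Try your Lifeact dose, a third and a tenth of it, and image 6 to 24 hours later. Choose dim cells, since excess sensor masks recruitment and can inhibit Rho.

On the spinning disk, take both channels sequentially at the ventral surface every 10 to 15 seconds, with focus lock if available and three minutes of baseline. Measure ventral signal and cytoplasmic depletion relative to that baseline. Make plain dTomato your second construct, imaged in parallel cells, because retraction alone changes intensity. Check the sensor with nocodazole, around 10 µM, and confirm that C3 transferase blocks the response.

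Pay for TIRF only if cytoplasmic background hides the recruitment. If the sensor still shows nothing, fall back on a RhoA G-LISA time course alongside your Lifeact movies. A CFP/YFP FRET sensor would mean giving up Lifeact-GFP and ratioing weak signals where your cells autofluoresce most.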